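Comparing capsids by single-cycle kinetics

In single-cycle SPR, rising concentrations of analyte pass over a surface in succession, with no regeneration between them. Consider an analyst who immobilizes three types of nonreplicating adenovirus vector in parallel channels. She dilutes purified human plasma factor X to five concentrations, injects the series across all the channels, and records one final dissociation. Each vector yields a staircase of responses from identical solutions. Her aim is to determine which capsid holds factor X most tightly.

A hasty ranking could mistake sensitivity to a contaminant for a difference in affinity. Plasma-derived factor X may include active factor Xa, which perturbs measurements on some adenovirus types and not on others. Identical solutions thus do not ensure equivalent conditions, and a single cycle offers no repeated injection to expose a changing surface.

The remedy precedes the run. Factor X for all channels is incubated with 125 µM GGACK for 30 minutes on ice, irreversibly blocking Xa while preserving Gla-mediated binding. It is then dialyzed at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to remove free inhibitor. The analyst dialyzes the vectors separately, redetermines the protein concentration, verifies inhibition with a chromogenic substrate, and titrates newly prepared surfaces.

Support for this precaution is observational. Capsid cleavage is plausible but unproven, and the bias has no known magnitude or sign. It can be estimated by titrating inhibited and mock-treated protein over separate fresh surfaces of each vector.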